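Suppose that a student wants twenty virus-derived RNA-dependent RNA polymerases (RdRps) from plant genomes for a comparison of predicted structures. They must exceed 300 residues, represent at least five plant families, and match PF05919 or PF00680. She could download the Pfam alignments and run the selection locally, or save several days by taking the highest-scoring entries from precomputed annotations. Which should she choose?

The quicker route accepts a category without examining the examples that define it. If those examples include a related family, its members can rank highly too, because ranking rewards likeness to the whole collection.

These two alignments have included reverse transcriptase (RT) relatives, which are plentiful in plants. Even top scores therefore cannot certify viral origin. The student might model a maturase and describe its ordinary RT features as changes in a captured viral enzyme.

She should work locally, starting with a tree of each alignment and using characterised members to recognise the RdRp and RT groups. If both occur, she builds a profile from each and keeps only candidates with a clearly higher RdRp bit score. After excluding those with strong RT BLAST matches, she chooses her twenty from proteins with both a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp.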